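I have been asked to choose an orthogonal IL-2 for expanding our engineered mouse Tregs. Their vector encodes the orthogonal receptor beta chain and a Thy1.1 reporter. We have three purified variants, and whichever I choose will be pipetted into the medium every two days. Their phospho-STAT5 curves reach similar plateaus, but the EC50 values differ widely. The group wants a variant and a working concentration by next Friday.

Is there any reason to distrust the potency ranking? There would be if the cells made the cytokine constitutively as a fusion with its own receptor. In that arrangement, a weak variant can sustain signaling while a potent one stays near the starved baseline, possibly because it engages soon after synthesis and gets the receptor degraded. I would then screen ligands and linkers together.

Our vector carries no ligand, though. The receptor reaches the surface unoccupied and meets protein that we add at a dose we control. The titrations measured that same arrangement, so I can use them as usual.

1. I will check that the curves came from comparable cells and stimulation times, and that each has a well-defined baseline and plateau. Otherwise the fitted EC50 values are hard to compare.

2. I will look at the Thy1.1-negative cells in those files to see where each variant begins activating the native receptor.

3. I will take the most potent variant that leaves those cells quiet across its useful range. That should give selective stimulation with the least protein.

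4. I will start near its EC90, which is nine times the EC50 if the Hill slope is one. Because cultures consume cytokine between feeds, I will also try threefold and tenfold higher doses, provided they remain selective.

5. I will grow replicate wells for five days on our normal feeding schedule, alongside wells with no cytokine and wells with native IL-2. For each, I will divide the final number of live Thy1.1-positive cells by the starting number, count reporter-negative cells and stain for Foxp3.

6. I will recommend the lowest dose that gives near-maximal expansion, preserves Foxp3 and spares the untransduced population.

No new cloning is needed. I can set up the plate on Monday with the most potent selective variant.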